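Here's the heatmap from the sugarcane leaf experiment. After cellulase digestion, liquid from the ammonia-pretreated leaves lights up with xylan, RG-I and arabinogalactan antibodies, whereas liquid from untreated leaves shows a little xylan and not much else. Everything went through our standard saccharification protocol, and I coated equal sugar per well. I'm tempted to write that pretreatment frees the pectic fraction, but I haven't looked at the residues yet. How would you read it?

Your reading is plausible, but first check whether your protocol ends with a heat stop. For now write "pretreatment increased detectable pectic and xylan epitopes in the digest." There are four explanations:

1. If you heated, the untreated liquid may have lost its pectic signal. Even five minutes at 95 °C can remove much of the soluble arabinogalactan and RG-I signal from untreated grass, probably by precipitating protein-linked glycans, while ammonia-pretreated material retains signal. Check this in sugarcane by splitting fresh digests: heat half, and chill, spin cold and freeze the rest.
2. Ammonia loosened or solubilised these polymers, the likeliest explanation for the xylan. Incubate both materials without enzyme or a heat stop to see whether release needs digestion.
3. Ammonia removed esters that masked epitopes. Treat the untreated digest with 0.1 M NaOH for an hour at room temperature, neutralise and retest. This is your quickest check.
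4. The cocktail's side activities cut polymers too small to coat, hiding release from untreated leaves. Try a shorter digestion, with an enzyme-only blank for background.

Equal sugar here mostly means equal glucose, so also compare wells loaded by equal starting biomass. Then profile oxalate, carbonate and KOH extracts of both residues. Matching pectin depletion after pretreatment would justify "frees."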